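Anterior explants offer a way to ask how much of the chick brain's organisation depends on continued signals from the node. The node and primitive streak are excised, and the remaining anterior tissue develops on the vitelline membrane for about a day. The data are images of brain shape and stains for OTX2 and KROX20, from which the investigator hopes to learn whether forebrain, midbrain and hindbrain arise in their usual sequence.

Marker order is interpretable only if the tissue keeps its orientation. Simply leaving the explant to grow often fails, because excision splits the neural plate. Loosely confined halves fold independently, meet in front and bulge back into the opening. OTX2 then lies behind KROX20 for mechanical reasons.

Prepare the culture as follows.

1. In filter-paper culture, cut just ahead of the node and any axial mesendoderm, back along both sides of the streak past the neural plate, then diagonally outwards and backwards through the area opaca.
2. Remove the excised tissue, yolk and saline.
3. **Bring the sides into contact with an eyelash knife.**
4. **Encircle the explant closely with small membrane burns**, made with a soldering iron at about 250°C, to stop it spreading.
5. Recheck contact, note the orientation and incubate for about 24 hours.

Closure and confinement have been shown only together, and without measured success rates. Use both, and find by pilot a distance that maintains contact without scorching. Compare with confined intact embryos and stage-matched explants retaining the node, and analyse CHORDIN-positive explants separately.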